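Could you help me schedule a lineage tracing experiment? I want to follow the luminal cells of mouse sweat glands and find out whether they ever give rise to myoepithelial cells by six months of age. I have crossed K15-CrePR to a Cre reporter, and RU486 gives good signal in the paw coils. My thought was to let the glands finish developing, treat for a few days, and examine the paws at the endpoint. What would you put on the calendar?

Put the RU486 on postnatal days 5 through 9, while the glands are still forming, and reach six months by lengthening the chase.

Waiting for maturity sounds safer because it avoids early progenitors. However, K15 seems to lose selectivity with age, and treating adults labels both coil layers. The contamination could be substantial, since somewhat under half of the K15-active cells in mature glands are basal, though the Cre-labeled proportion may differ. Directly marked myoepithelial cells survive for months and would look exactly like the descendants you are seeking. A shorter or later adult pulse is unlikely to help, as two days is enough to mark them.

Here is the calendar I would use.

1. Start with a pilot to find a dose suitable for pups. Include an adult-induced group with your reporter, which should show label in both layers. This check matters because other labs report mixed outcomes, and a sensitive reporter such as tdTomato can expose recombination that LacZ misses.
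2. On days 5 through 9, dose the experimental litters daily. Give vehicle to other litters and house them separately. Avoid drifting later, because specificity between days 9 and 21 is unmapped.
3. On day 22, collect baseline paws. Identify luminal cells with K8 or K18 and myoepithelial cells with smooth muscle actin or p63.
4. From confocal stacks, compute each animal's off-target fraction as labeled myoepithelial cells divided by all labeled coil cells. Continue if it is close to zero and luminal labeling clearly beats vehicle. Otherwise, reduce the early dose or validate another luminal driver.
5. On day 180, having given no more RU486, collect induced littermates and age-matched vehicle animals. The latter show how much leak has built up.
6. Score coil, duct and epidermis separately against baseline. Consider a luminal-to-myoepithelial transition only when starting contamination and leak together cannot explain what you see.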